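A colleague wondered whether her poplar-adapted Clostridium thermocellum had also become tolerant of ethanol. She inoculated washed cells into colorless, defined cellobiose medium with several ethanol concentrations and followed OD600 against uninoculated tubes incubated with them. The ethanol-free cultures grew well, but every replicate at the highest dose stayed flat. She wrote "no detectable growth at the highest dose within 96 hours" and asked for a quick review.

Her conclusion stands. Flat readings become ambiguous when the medium contains poplar hydrolysate, which this species, adapted or otherwise, can lighten enough to hide modest growth. Such cultures need their own supernatant as a blank, or another biomass measurement.

Her strain was adapted on poplar, but this experiment used colorless medium, leaving nothing to fade. Uninoculated tubes are therefore suitable blanks. Comparing each change from time zero with replicate variation is sufficient, and she has properly limited her claim to the 96 hours observed. She can report it as written.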